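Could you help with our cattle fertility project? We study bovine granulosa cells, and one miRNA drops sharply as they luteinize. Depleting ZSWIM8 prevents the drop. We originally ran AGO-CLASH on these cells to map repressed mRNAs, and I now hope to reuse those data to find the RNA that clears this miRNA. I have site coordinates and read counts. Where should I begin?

Chimeras form when a miRNA is ligated to a bound RNA, so their numbers track expression, binding and ligation. In mammals, they predict degradation poorly.

Begin with all bound sites, including sparsely covered ones. Retain those with a perfect seed match, extensive 3′ pairing and vertebrate conservation of both segments. Order them by predicted binding energy to just the miRNA's 3′ region, since that pairing usually drives decay, and test the strongest three.

Findings vary across labs and may not carry over to cattle, so check how known triggers rank and confirm hits by deleting the site.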